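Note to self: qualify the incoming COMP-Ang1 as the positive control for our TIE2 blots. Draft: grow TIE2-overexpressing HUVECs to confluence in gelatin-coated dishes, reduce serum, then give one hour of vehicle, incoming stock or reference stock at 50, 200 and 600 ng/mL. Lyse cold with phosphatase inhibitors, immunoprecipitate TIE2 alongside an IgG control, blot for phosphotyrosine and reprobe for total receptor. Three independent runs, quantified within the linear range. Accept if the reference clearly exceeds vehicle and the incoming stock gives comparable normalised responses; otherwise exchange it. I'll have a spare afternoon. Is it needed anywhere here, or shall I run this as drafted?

Gelatin supports attachment, but it also engages integrins, which can influence TIE2 signalling. Confluence likewise changes where the activated receptor gathers, favouring cell junctions. Both conditions are shared by every dish, so neither should make one stock look different from the other. Reducing serum can stress HUVECs, and overexpression can raise ligand-independent phosphorylation, but if either erased the response, the reference would fail to exceed vehicle. That would be a visibly uninformative run, with no false acceptance.

The ligand itself does more than activate the receptor, since it also promotes internalisation and turnover. An hour may be past peak phosphorylation. Still, COMP-Ang1 is a potent agonist whose signal should remain detectable then, both stocks get the same exposure, and the signal is normalised to recovered TIE2. Saturation could hide a weaker stock at 600 ng/mL, but the series runs twelvefold lower, which is reasonable for qualifying a positive control without assigning it an exact potency.

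Phosphatase inhibitors could raise phosphotyrosine by themselves if applied to living cells. Here they arrive with cold lysis, and the vehicle lane gets them too. The immunoprecipitating antibody contributes heavy and light chains near 50 and 25 kDa, far below TIE2 at roughly 140 to 160 kDa, while the IgG control covers material sticking to beads or antibody. Stripping, if used before reprobing, can remove some protein, but that should not consistently favour one stock across three independent runs quantified in the linear range.

Finally, I consider whatever else is in the vial. A different carrier or buffer will be heavily diluted, and the readout is phosphorylation of isolated TIE2, which is much less open to incidental stimulation than a downstream signal such as AKT. The test also closely matches the job the reagent is being bought for.

I don't find anything here that the spare afternoon would resolve and the existing controls would miss. Run it as drafted.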